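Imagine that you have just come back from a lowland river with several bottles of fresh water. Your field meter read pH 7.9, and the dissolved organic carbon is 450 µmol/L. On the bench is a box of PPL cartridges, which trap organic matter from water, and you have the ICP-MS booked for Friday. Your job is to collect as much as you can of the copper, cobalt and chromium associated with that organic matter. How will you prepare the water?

Most of you would leave the pH alone, since acid breaks up metal complexes. But a complex only counts if the cartridge catches it. Near pH 8, most ligands are charged, and they wash through with their metals still attached. So you should take this water down to pH 2, where the ligands are protonated and you retain about four times the carbon.

What does that cost you? The gain in metal equals the gain in carbon multiplied by the fold change in metal per carbon. Copper per carbon halves, and half of four still leaves you twice the copper. Cobalt per carbon hardly moves, so you get four times the cobalt. Chromium starts from almost nothing and rises tens of times.

At the bench, filter the water and set aside portions for organic carbon and total dissolved metals. Add trace-metal-grade HCl to the rest until you measure pH 2. Condition a one-gram cartridge with methanol, followed by 0.01 M HCl. Load a litre slowly, staying within about one millimole of carbon per gram. Rinse with two cartridge volumes of the same dilute acid and dry under nitrogen. Elute with at least five millilitres of methanol, and weigh the eluate to find its volume. Evaporate a portion completely, take it up in 1 M nitric acid with rhodium as internal standard, sonicate for ten to fifteen minutes, and measure it.

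Subtract your blanks, watching chromium especially, and divide extracted metal by the total loaded. If your totals involve chelating resin, UV-digest that water first, or cobalt can read several times too low. Don't be alarmed to recover only a tenth or less of the copper and cobalt.

Call your result metal extractable by PPL at pH 2, because acid may have moved metals between ligands. These gains are known from few waters, so run your own replicates at both pH values. And remember that by mid-estuary, the advantage for copper and nickel is gone.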